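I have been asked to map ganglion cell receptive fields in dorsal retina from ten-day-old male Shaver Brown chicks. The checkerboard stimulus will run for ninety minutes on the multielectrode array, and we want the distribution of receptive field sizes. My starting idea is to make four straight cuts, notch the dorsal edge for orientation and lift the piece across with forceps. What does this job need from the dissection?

Above all, I need the whole piece to stay responsive, and my starting idea puts that at risk. People who dissect chick retina find that corners tend to set off spreading depression. At a few millimetres per minute, one wave could suppress my entire field long before the checkerboard finishes.

So I will cut a piece 2–3 mm across and round every corner. As precautions, I will leave out folds even at the cost of area, and draw the orientation in my notebook instead of cutting a notch. Lifting with forceps has to go too, since minor mechanical injury triggers these waves. I will use a spoon, guide the tissue lightly and trim off any forceps marks in the chamber.

I cannot claim that rounding alone improves recordings, but the preparation as a whole is workable and should give me several hours. After about 30 minutes for attachment, I will look for a travelling milky front, confirm that flash responses are steady, and then start the checkerboard.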